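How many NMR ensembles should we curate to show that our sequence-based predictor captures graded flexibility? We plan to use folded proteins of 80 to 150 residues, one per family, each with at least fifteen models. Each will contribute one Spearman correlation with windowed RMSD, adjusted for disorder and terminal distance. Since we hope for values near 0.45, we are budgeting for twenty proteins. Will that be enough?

Dependence between neighbouring residues is the usual concern over sample size, but you are counting one value per unrelated protein.

Your budget does, however, assume that a method without the claimed skill would score zero. That fails whenever the data contain readily identified groups at different levels, because identifying them supplies a head start. The effect to be detected is only what remains beyond it.

Loops supply that head start here. They vary more than helices and strands, and neither of your adjustments removes this. Twenty proteins could easily establish a positive correlation while being too few to distinguish your predictor from a loop detector. You would finish curating with the central claim untested.

Size the study for beating a secondary structure rule, which even established disorder and B-factor predictors can fail to do. On a separate pilot set, convert PSIPRED predictions to helix = 1, strand = 2 and coil = 3. Compute each protein's Spearman correlation for both methods, averaging tied ranks, and take predictor minus rule. Use the spread of those differences, and the smallest gain you care about, to plan a Wilcoxon signed-rank test. If, for illustration, their standard deviation were 0.2, detecting a gain of 0.05 with 80% power at the 5% level would take roughly 130 proteins. Don't assume a huge gain, because even structure-based simulation reaches only about 0.7. Reserve time to run CABSflex on one model per protein, so that you can report that upper reference alongside the rule.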